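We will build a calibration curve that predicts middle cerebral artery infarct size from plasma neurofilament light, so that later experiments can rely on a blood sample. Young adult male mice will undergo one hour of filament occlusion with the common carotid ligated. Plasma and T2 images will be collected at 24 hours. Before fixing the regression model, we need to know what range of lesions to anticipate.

Some lesions could be about twice the usual size, because carotid closure can additionally infarct the posterior cerebral artery territory, as it does in young Charles River C57BL/6 males. Such animals could skew the curve. Since laboratories disagree in their results, a blinded rater will assess our first 20 mice for hippocampal and thalamic infarcts. If these occur, we will pilot an open carotid, a 1.5 mm coating and a temporary pterygopalatine tie. We will calibrate with that surgery if it makes them rarer while reducing cortical flow by more than 80%.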